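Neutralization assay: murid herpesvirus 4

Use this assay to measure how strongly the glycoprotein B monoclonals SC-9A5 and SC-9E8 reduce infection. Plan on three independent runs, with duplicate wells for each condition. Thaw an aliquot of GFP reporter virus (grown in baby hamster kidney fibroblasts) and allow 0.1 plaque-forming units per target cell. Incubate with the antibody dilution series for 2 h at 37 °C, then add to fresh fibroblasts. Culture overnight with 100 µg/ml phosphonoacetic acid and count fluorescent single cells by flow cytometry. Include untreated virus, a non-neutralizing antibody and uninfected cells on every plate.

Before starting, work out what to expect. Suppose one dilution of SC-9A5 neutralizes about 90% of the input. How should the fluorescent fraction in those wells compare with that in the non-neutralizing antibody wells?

Counting reporter-positive cells measures infectivity when most infected cells receive one infectious unit, infection is limited to one round, and antibody-coated virus has no alternative route of entry. At 0.1 plaque-forming units per cell, multiple hits are uncommon.

One possible concern is that phosphonoacetic acid could suppress the reporter along with viral spread. It inhibits the viral DNA polymerase, so a reporter dependent on true late expression would be strongly dimmed. The usual murid herpesvirus 4 reporters use an independent promoter that works from incoming genomes. Some infected cells may remain too dim to score, but that should affect both conditions similarly and cancel in the ratio.

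Another is that antibody-coated virions can infect through Fc receptors, masking neutralization. Rescue of even a tenth of the blocked virus would nearly double the residual signal. That is relevant to macrophages, but fibroblasts lack these receptors, so it should be negligible here.

The SC-9A5 wells should therefore show about one-tenth the fluorescent fraction of the non-neutralizing antibody wells, after subtracting the uninfected background. If one plaque-forming unit corresponds to one GFP-inducing unit, Poisson statistics give about 9.5% positive cells in the control and 1.0% at the remaining multiplicity of 0.01. The absolute percentages may shift with the stock and reporter efficiency, but the roughly tenfold reduction should hold, with the non-neutralizing control close to untreated virus.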